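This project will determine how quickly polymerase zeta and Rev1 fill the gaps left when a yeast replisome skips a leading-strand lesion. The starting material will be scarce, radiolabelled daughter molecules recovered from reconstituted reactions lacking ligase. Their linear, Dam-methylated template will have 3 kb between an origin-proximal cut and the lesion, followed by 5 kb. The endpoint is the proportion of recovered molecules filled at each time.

**Substrate selection.** The endpoint requires a pool of genuinely re-primed daughters. Selection with a single cut 20 nucleotides past the lesion would also admit lagging-strand daughters and corrupt the denominator. Because restart gaps can extend much farther, we will place distinct duplex-specific sites at 20, 55 and 85 nucleotides.

**Calibration.** Origin-trimmed, full-length DNA will be electroeluted and digested with DpnI plus the first, the first two, or all three enzymes. Resistant material will undergo native and then denaturing electrophoresis. This comparison is required because support for the spacing is qualitative and limited to one system.

**Acceptance.** We will use the least extensive digest that leaves a 3 kb stalled strand and a restart strand just under 5 kb, with no detectable Okazaki signal. Both strands must be absent from undamaged reactions and reactions lacking an essential firing factor. Cleavability at a remote downstream site will not qualify a preparation, as lagging-strand daughters share that property.

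**Interpretation.** Filling rates will apply only to gaps spanning the chosen sites. Shorter gaps are discarded, so yield will be reported as a lower bound on restart.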